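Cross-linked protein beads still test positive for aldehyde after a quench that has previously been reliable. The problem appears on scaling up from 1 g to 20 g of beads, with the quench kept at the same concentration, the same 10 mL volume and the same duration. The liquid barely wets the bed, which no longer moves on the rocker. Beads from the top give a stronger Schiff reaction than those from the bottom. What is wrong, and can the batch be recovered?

You have too little quench for the beads. Twenty times the mass in the same 10 mL gives each gram a twentieth of the reagent, and the stationary bed cannot mix. The liquid drains downwards, which explains the stronger Schiff reaction at the top.

The batch is probably recoverable. Wash it promptly with buffer, then restore the original ratio with 200 mL of fresh quench at the usual concentration and pH. Use a 500 mL bottle, or split the batch, so that the beads move freely. Break up clumps gently and rock or roll for the usual time, avoiding a stir bar, which can grind them. Repeat with fresh solution and wash thoroughly.

Test several samples beside beads from a good small batch, since cross-linked protein can give some background colour. If yours are still more positive, quench overnight at 4 °C. The fallback, if the protein tolerates it, is fresh sodium borohydride at 1 mg/mL for 30 minutes in an open vessel in a hood, as it releases hydrogen.

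Quenching cannot undo any extra cross-linking, so check stiffness or activity before using the batch. Next time, specify 10 mL per gram and scale the washes too.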